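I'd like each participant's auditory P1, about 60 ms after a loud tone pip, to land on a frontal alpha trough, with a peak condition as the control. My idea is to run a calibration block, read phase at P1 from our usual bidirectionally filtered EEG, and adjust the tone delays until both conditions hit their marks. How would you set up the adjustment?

Calibrate at onset. Zero-phase filtering makes correctly targeted, opposite conditions look nearly aligned at P1, whereas causal estimation keeps them nearly opposed. Whether that is evoked activity leaking backward, as seems more probable, or real resetting, it doesn't show mistimed tones.

Set the onset target to the desired phase minus 360° × alpha frequency in hertz × P1 latency in seconds. This assumes an undisturbed rhythm. Estimate phase at both times with your filter and with a past-samples-only method, reporting each P1 value by method, as unconfirmed. If both hit the onset targets, leave the delays alone.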